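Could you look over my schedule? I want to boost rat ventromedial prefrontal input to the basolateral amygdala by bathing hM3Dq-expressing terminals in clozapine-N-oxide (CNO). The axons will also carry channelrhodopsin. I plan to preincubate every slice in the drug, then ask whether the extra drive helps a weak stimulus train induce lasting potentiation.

Preincubation would hide whether you get any extra drive. At this synapse, CNO acting on hM3Dq-bearing terminals can shrink evoked currents by roughly a third, although labs disagree on the outcome.

Start with a wash-in experiment. Collect five stable minutes of light-evoked currents, add 10 μM CNO, and average the last five minutes. Compute 100 × (CNO − baseline)/baseline, alternating with channelrhodopsin-only slices on the same timetable. Keep CNO as your booster only if currents grow in the hM3Dq slices alone. Otherwise, try driving the terminals optogenetically and validate that instead.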